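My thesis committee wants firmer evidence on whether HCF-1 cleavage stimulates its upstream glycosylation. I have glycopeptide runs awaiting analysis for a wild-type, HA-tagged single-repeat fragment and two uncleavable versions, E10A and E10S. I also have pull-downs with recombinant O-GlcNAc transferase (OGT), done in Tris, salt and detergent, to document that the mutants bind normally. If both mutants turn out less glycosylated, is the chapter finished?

Your pull-down buffer lacks UDP-GlcNAc, so it would hide the binding difference that matters. Glutamate 10 weakens the repeat's binding to cofactor-loaded OGT. Either substitution relieves that effect, leaving an uncleavable site that probably ties up the enzyme. Both mutants could therefore lose glycosylation through the same artifact.

1. Build an uncleavable construct that cannot dock OGT at the repeat. Retain glutamate 10 and replace threonines 17, 19, 21 and 22 with alanine. OGT can still bind upstream.

2. Back it up with a complete repeat deletion, and check that neither is processed.

3. Redo the pull-downs with UDP-GlcNAc. UDP will not reveal the difference.

4. Quantify the same upstream peptide in every mutant and in separated wild-type precursor and product, dividing each glycoform by the total of modified and unmodified signals.

A drop restricted to E10A and E10S points to the substitutions themselves. A drop shared by the docking mutant and deletion could reflect either cleavage or recruitment. Describe cellular trapping as an inference, since pull-downs demonstrate only binding in vitro.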